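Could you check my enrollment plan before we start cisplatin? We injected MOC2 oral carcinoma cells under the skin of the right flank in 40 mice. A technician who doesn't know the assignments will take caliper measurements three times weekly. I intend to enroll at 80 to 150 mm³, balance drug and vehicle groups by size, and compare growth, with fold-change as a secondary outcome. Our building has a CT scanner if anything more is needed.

Your caliper plan is reasonable. Starting sizes like these become untrustworthy when a tumor is buried in cheek muscle. There, normal tissue can account for nearly all of a 100 mm³ reading, and baselines call for imaging. Your cells are oral in origin, but they are growing beneath flank skin, where the nodule can be felt and bracketed directly. You have no need to book CT.

Clip the fur, measure the longest diameter and the perpendicular width without squeezing, and calculate length × width²/2. Enroll mice within your window, rank them by volume, and randomly assign one of each consecutive pair to cisplatin and the other to vehicle.

Keep the same technician throughout, with earlier readings out of sight. Record body weight and skin condition at each session, and follow your approved limits for tumor size and ulceration.

Compare growth using a model that accounts for repeated measurements within each mouse, deciding beforehand how to handle early removals. Report fold-change as your secondary outcome, alongside the individual volume curves.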